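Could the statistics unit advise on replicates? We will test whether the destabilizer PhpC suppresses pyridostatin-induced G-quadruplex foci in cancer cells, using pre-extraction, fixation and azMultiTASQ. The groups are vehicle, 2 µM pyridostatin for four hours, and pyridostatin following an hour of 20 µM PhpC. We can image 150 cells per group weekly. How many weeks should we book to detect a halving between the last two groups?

Before sizing the experiment, we should check the contrast, because it bundles a pretreatment's own effect with its influence on a second treatment. When those run in opposite directions they can cancel, and replication only estimates the remainder more precisely. If PhpC contributes foci while curbing pyridostatin, you could image for months and confidently report no suppression.

Your protocol carries that risk. PhpC alone can elevate counts about 1.5-fold in nuclei and 4.5-fold in cytoplasm, by an unknown route. The quantity to plan around is therefore how much the ligand-induced rise shrinks when measured from a PhpC-only baseline.

Each week, run five hours of PhpC alone (P) beside vehicle (V), ligand (L) and the combination (PL). From the mean counts, calculate R = (PL/P)/(L/V) for each compartment. One independent experiment gives one replicate, however many cells you image. Existing evidence is too noisy to fix the number, so book three or four pilot weeks, and we'll size the study from the spread of log R. The final analysis should test whether log R is below zero, with L/V clearly above one, report P/V separately, and confirm that PL − P is smaller than L − V.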